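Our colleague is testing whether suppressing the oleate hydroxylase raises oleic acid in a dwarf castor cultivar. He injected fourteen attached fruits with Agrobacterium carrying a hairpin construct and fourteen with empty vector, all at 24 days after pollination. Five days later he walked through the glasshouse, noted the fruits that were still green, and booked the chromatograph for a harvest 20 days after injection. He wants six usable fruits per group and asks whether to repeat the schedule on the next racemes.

Counting those green fruits as future samples would badly overstate his harvest. Abortion continues well past the fifth day, and castor seeds injected between 20 and 30 days are nearly all gone 20 days later. He might then blame the hairpin for losses caused by injecting too young.

He should let the next racemes reach about 40 days. Oil is then being made fastest, so suppression can still register, whereas by 50 days little synthesis remains. Support for the exact date is thin and his cultivar may differ, so he should open spare fruits to confirm oily endosperm that is not yet drying.

He should keep the suspension at an optical density of 0.2, give each seed a second puncture as a pressure outlet, and nevertheless budget for 50–60% loss. Assuming 40% survive and three quarters of those show silencing, he needs 6 ÷ (0.4 × 0.75) = 20 fruits per group.

At harvest he should verify silencing and compare both oleic acid and abortion with same-age controls, remembering that oil deposited earlier will mute the change.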